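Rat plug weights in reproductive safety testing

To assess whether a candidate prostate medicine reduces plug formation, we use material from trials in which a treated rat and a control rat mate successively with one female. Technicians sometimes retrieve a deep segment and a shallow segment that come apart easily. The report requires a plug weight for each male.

1. Log segment positions, weights and totals, but leave both males' values missing and report these exclusions. In bank voles, a cleanly detached deep segment can contain both males' material, so assignment by depth undercounts the second male. Its frequency in rats would need checking by isotope labelling.
2. Compare treatments using single matings after at least a week's rest, because each plug then has one source.
3. Substitute seminal vesicle mass only after confirming that it predicts single-male plug weight in your treated and control rats, since dosing could alter that relationship.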